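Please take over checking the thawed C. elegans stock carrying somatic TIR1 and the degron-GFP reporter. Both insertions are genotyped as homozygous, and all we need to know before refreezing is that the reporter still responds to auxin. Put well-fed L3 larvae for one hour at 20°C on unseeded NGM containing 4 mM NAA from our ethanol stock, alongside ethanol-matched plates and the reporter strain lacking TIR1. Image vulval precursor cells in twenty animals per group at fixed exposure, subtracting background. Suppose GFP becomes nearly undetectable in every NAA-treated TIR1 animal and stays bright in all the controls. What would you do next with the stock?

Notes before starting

All I have to establish is that this thawed stock still loses its reporter when given auxin. NAA is a synthetic substitute for the natural hormone, but ordinary TIR1 accepts it, and a millimolar dose for an hour is reasonable for a somatic reporter in larvae. Unseeded plates might reduce uptake through feeding. That would have been a possible excuse for weak depletion, but it cannot undermine nearly complete loss in every treated animal.

Could something other than degradation dim the cells? An hour without food and some ethanol are mild stresses for well-fed L3s, and the solvent-matched animals experience both while staying bright. At 4 mM, NAA could conceivably disturb physiology or fluorescence directly, but the reporter strain without TIR1 gets the same dose and also stays bright. GFP is too stable for reduced expression to clear it within an hour anyway. The loss needs both the compound and TIR1, just as it should.

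Vulval precursor cells divide during L3, so small differences in stage or focus could shift their brightness. Neither would erase the signal in all twenty animals of one group and spare every control at the same exposure. TIR1 can also cause some degradation without auxin, which would matter if I were studying a dosage-sensitive tagged protein. Here the untreated TIR1 animals are bright, so there is ample signal to lose, and modest basal turnover has no bearing on whether to keep the strain.

Finally, I am sampling one cell type in twenty worms to represent the population going into the freezer. Both insertions are homozygous, so they will not segregate away, and the uniform response gives no hint of silencing. Nobody needs a tissue survey or a rate constant for this purpose. The stock responds, and I am very sure of it. I will record the pass, grow untreated siblings until the plates are freshly starved and rich in L1 and L2 larvae, and refreeze them.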